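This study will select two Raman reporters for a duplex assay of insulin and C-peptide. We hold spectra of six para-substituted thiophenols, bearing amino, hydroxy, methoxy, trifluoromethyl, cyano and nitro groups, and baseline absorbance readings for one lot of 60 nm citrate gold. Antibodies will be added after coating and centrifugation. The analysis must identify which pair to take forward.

The natural first move is to pick the best-separated spectra, perhaps favouring polar groups. However, amino, hydroxy and methoxy donate electrons, and such coatings leave gold too weakly charged to stay dispersed. We will instead shortlist by strongly positive Hammett σp, retaining nitro (0.78), cyano (0.66) and trifluoromethyl (0.54), and then select the highest two with resolvable bands. Because evidence for this ranking is limited, acceptance will require that washed, resuspended tags remain red and match an identically processed uncoated control in absorbance near 539 nm.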